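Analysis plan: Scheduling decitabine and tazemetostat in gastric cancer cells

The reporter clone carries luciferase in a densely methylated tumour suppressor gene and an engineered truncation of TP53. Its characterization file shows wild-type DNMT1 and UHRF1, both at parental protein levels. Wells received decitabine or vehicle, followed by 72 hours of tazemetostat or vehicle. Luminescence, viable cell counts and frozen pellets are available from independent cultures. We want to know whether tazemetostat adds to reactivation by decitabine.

Basis for expectations. A methylated reporter can respond strongly to an EZH2 inhibitor alone when DNMT1 is scarce and truncated, probably because that protein recruits histone repressors poorly. The truncation in this clone is in TP53, and DNMT1 is normal in sequence and amount. We therefore adopt the conventional expectation that demethylation generally has to come first. No additional calibration against the parental line is needed.

Step 1. Subtract the cell-free background from each reading and divide by the viable cell count, so that growth inhibition does not obscure induction. Flag conditions with extensive cell death.

Step 2. Calculate fold induction as the corrected treated signal divided by the corrected vehicle signal from the same plate. If vehicle readings cannot be distinguished from background, report the signals themselves and compare the two decitabine arms directly.

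Step 3. Average technical wells within each culture. Treat independent cultures as the replicates, and analyse their values on a log scale.

Step 4. Summarize the single agents. We expect clear induction from decitabine and little from tazemetostat. A nearly flat tazemetostat arm will not count as an assay failure.

Step 5. For the primary comparison, subtract the log signal for decitabine alone from the log signal for the combination within each culture. Back-transform the mean difference and its 95% confidence interval to give a ratio.

Step 6. Bisulfite-sequence the promoter from the pellets as routine confirmation of decitabine activity. We expect lower methylation in both arms that received it, and no change with tazemetostat alone.

Step 7. Conclude that tazemetostat adds to reactivation if the interval lies wholly above one. Otherwise, report that an added effect was not established. Either conclusion applies to this locus and schedule, because fold changes vary with the gene and reporter background.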